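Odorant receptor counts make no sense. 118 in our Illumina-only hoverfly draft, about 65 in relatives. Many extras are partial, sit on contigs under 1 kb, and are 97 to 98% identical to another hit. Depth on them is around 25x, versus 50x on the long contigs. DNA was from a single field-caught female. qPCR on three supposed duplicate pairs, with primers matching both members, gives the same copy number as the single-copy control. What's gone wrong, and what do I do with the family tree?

Your extras are almost certainly alleles assembled separately. Half depth, 97 to 98% identity and single-copy qPCR all fit uncollapsed haplotypes from a heterozygous female. Genes broken across contigs may add more double counting.

Clean up the gene set before interpreting the tree:

- Tabulate depth and closest match for all 118. Pairs near 25x each with matching flanks and few SNPs are probably alleles, since reads map to their own copy. Real duplicates should each approach 50x.
- Collapse haplotypes with Redundans, or reassemble with Platanus at several k-mer steps, since small changes can shatter and inflate an assembly. Just dropping contigs under 1 kb can lose real genes. Remap the reads and check that retained copies rise to about 50x, overall SNP density approaches GenomeScope's heterozygosity estimate and BUSCO duplication falls without losing completeness.
- Align the remaining partials to full-length receptors from a relative, since nonoverlapping pieces may be one gene.

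Avoid clustering on identity alone, because odorant receptors do form recent tandem duplicates. For a quick independent count, sum the read bases aligned to all receptor coding regions and divide by 50 times the typical coding length, about 1.2 kb.

Then rebuild the tree with MAFFT and IQ-TREE, using one sequence per locus and rooting on Orco. Leave out short fragments and report them separately. I'd expect a count much nearer 65. Any expansion that survives deserves confirmation by long reads or PCR across the flanks.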